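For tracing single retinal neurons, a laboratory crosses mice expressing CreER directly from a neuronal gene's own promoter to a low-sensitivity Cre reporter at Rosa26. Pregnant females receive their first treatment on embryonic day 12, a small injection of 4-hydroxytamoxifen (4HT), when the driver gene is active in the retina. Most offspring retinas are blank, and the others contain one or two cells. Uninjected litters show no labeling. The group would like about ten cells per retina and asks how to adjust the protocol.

Blank retinas can signal lost inducibility when CreER depends on a Tet-responsive promoter left idle in early embryos. In that arrangement, doxycycline must begin around embryonic days 2–4, and extra 4HT is no substitute. Here CreER comes directly from a neuronal promoter, so that window does not apply, and ordinary dose titration is right.

Suppose M cells express CreER, and each recombines with a small probability r that rises with dose. The mean count is m = Mr. If events are roughly independent, the blank fraction is about exp(−m). A mean of 0.5 would thus leave about 60% of retinas empty and most others with one or two cells, which matches the pattern described.

At low recombination rates, a first guess is new dose = old dose × 10/m, using the observed mean. The response need not be linear, and 4HT can compromise pregnancy, so approach that estimate in twofold or threefold steps within tolerated doses. Keep the injection day fixed, retain uninjected controls, and sample several litters. Adopt the dose that gives the most retinas with separable arbors.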